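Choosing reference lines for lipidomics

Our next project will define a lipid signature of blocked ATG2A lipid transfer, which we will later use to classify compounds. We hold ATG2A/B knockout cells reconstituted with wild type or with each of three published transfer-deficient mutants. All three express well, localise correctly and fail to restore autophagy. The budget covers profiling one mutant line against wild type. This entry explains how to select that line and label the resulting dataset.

The usual choice is the line with the cleanest blot and strongest phenotype, but that mutant may also be unable to tether membranes. A protein can localise to one membrane without catching another. Its signature could then reflect both defects, and every compound matched to it would inherit an unjustified mechanistic label.

1. Look for tethering data on each exact mutant under relevant conditions. Reports of defects rest on a single unquantified in vitro observation, so assume neither that a candidate is affected nor that it is sound.

2. Where data are missing, compare purified mutant and wild type for capture of fluorescent liposomes by membranes on beads. This is the deciding measurement. Titrate the protein, because excess can mask weakness, and include a no-protein sample, because native vesicles can bind liposomes unaided.

3. Assay transfer with matching lipids, vesicle sizes and partners, since WIPI4 and membrane-anchored LC3B boost both activities. Use donors with 2% NBD-lipid and 2% rhodamine-lipid, and divide NBD fluorescence by its value after detergent. This cannot replace step 2, as poor tethering also depresses the signal.

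4. For transfer measured on beads, correct for the amount of donor bound. Calculate R = (NBD signal − bleed-through) / rhodamine signal, then divide by R without protein. A result above one indicates dequenching beyond binding. If you measure lipid left after washing instead, verify that the tether washes off and confirm by dequenching, because attached liposomes also fluoresce.

5. Select a mutant that retains tethering while losing transfer and rescue. That combination supports attributing its signature to transfer.

6. If none qualifies, label the dataset "ATG2A loss of function, with transfer and tethering unresolved", and do not call matching compounds transfer inhibitors on that basis. Extra lipidomics replicates cannot separate the two contributions, and this outcome does not show that transfer is unnecessary.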